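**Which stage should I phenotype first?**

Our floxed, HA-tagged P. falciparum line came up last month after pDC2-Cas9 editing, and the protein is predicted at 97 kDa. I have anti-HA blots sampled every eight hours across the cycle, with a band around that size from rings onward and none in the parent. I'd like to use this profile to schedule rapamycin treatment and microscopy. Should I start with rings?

**Accepted answer**

Identify that band before scheduling anything. pDC2 Cas9 often carries 3xHA and can persist, giving bands near 168 kDa and 95 kDa (probably a fragment). Your parent lacks both, so your profile might be tracking Cas9.

Check the map, then run a long gel with stage-matched parent, DMSO and rapamycin samples, plus a line whose sole HA protein is that Cas9, visible at 168 kDa. Your target should be missing from both control lines and vanish after PCR-confirmed excision. Rebuild the profile from that band only, then choose your stage.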